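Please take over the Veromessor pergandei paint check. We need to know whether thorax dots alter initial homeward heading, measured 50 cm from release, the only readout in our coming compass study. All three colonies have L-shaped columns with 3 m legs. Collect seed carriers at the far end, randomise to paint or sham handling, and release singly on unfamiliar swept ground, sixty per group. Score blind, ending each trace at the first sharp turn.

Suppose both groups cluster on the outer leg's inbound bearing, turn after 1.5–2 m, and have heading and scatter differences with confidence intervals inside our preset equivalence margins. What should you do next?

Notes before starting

The bearing deserves a moment's thought. With two equal legs at a right angle, the direct line to the nest lies 45 degrees from the outer leg's inbound direction, so these ants wouldn't be pointing at home. For a column forager, though, heading back along the last stretch of the route is sensible. On unfamiliar swept ground there is no trail to follow, so a shared bearing still shows that they carry directional information. Both groups express it equally.

Then there's the turn at 1.5 to 2 m, short of the full 3 m leg. Displaced ants may run only part of a remembered distance before searching, or they may be starting the next segment early. Traces that end at the turn can't distinguish these. But our measurement is taken at 50 cm, at least a metre before either happens, and the compass study uses nothing later. Longer traces would answer a different question.

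Could the agreement be empty? If both groups wandered at random, matching them would mean little, but they cluster, and the intervals for both heading and scatter fall inside margins chosen beforehand. That is positive evidence of equivalence. The sun will move and the ground will warm while I work through 120 releases, yet random allocation spreads those changes across paint and sham alike. Taking only seed carriers keeps their motivation comparable too.

I also wonder whether the dot could matter more later than it does at release. Solvent smell and the urge to groom should be strongest when the paint is fresh, so this is probably the harsher test. A thorax dot leaves the eyes and antennae clear, and it only gets lighter as it dries.

Given those results, I'd be comfortably sure that the marks don't meaningfully affect the heading we need. I'll write up the differences with their intervals, record the paint check as passed for heading at 50 cm, and start the compass study with the same marking method.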